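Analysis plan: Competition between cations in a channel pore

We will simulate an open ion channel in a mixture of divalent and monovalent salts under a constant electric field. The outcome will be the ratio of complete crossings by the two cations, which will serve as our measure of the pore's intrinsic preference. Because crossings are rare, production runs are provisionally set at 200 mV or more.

Crossing ratios can depend sharply on voltage: in a CaV1 model, a calcium preference of tens to one at 100 mV vanishes at 200 mV. Our pore's threshold may differ. We will therefore simulate the mixture at both the production voltage and 100 mV or less, extending the runs to obtain confidence intervals on both ratios. The higher voltage will be accepted only if the ratios agree within usefully narrow intervals. Otherwise we will sample longer at the lower voltage and report that ratio, with its voltage, as the primary outcome.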